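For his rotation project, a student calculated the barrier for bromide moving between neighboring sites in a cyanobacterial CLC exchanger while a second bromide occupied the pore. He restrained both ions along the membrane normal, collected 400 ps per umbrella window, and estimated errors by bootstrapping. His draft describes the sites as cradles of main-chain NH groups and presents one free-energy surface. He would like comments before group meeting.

My main request is a separate surface for each rotamer of any slowly turning residue that supplies those NH groups. A side chain facing away from the pore can still reshape the backbone that binds bromide. Left free in short windows, it gets caught in different states across the grid, which can shift barriers by several kcal/mol or remove a well. Bootstrapping cannot account for transitions that were never sampled.

Find the candidates by plotting torsions window by window and looking for rare jumps or changes with ion loading. Begin with χ1 of the phenylalanine corresponding to F357 in CLC-ec1, but let your trajectories decide, since that precedent may not transfer.

For each rotamer, rerun the whole grid under one dihedral restraint just strong enough to block jumps, and unbias that grid alone. Label the surfaces by rotamer and compare barriers measured within each, because their zeros are independent.

Finally, hold each ion occupancy fixed and scan the torsion in 10° windows, starting from each rotamer. The scans should agree, and each occupancy should prefer the rotamer that stabilizes it.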